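A microbiologist naturally assumes that a protein digested from whole bacteria was on their surface. Yet some engineered proteins make the envelope leaky, so the protease destroys internal copies too. The customary control protein can survive, possibly because it is anchored and harder to reach.

Similarly, a small RNA can fall off ribosomes during lysis and centrifugation. The sturdy ribosomes separate beautifully, and the RNA seems never to have been attached. Both procedures remove something vulnerable while something tougher reassures us.

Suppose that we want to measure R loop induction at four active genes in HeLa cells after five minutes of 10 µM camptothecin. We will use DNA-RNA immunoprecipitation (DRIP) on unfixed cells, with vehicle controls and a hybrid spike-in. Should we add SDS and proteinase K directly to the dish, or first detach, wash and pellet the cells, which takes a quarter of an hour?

These hybrids must also survive preparation, which tends to remove the least secure structures first. The induced hybrids correspond to the loose RNA, and the spike-in to the reassuring control protein. Camptothecin traps topoisomerase I on cut DNA near those hybrids. SDS denatures the enzyme, leaving permanent nicks that probably let them unwind. Vehicle cells have few such nicks, so direct lysis shrinks or erases a real increase.

Take the second route. Whereas the ribosomal partner needs fixation, these cells reseal their own DNA once the drug is gone. Remove it, then use gentle enzymatic detachment, washing and pelleting to give about 15 drug-free minutes before lysis. Keep that interval identical for every dish. In a pilot, compare it with immediate lysis, expecting larger gains after recovery.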